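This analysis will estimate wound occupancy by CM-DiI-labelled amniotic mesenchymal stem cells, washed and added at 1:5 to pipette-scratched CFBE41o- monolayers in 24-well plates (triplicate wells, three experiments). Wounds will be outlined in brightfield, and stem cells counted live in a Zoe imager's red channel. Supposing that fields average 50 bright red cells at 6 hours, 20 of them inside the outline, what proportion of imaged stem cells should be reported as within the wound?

The calculation depends on bright red cells being the labelled stem cells, so the first consideration is whether epithelial autofluorescence could be counted by mistake. Natural cellular fluorescence comes mainly from NAD(P)H and flavins, which emit in the blue and green. Some red signal can come from lipofuscin or damaged cells at a scratch edge, but it is normally faint beside CM-DiI. To reduce the true proportion even to 30%, about seven of the 20 bright objects inside each wound would have to be epithelial cells, with none miscounted outside. That is implausible, particularly because most epithelial cells lie outside the outline. A scratched well without stem cells, imaged at the same settings, would show the background directly.

Dye transfer is the other possible source of false positives. Lipophilic labels can pass to neighbouring cells through membrane fragments or debris. Here, however, the cells are washed before addition and only six hours elapse. Any transfer should mostly produce dim specks, whereas a material error would require several brightly labelled, cell-sized objects per field. It is unlikely to alter the count appreciably.

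The counts can therefore be used as they stand. Dividing 20 by 50 gives 40% of imaged stem cells within the wound outline at six hours. This describes occupancy in the imaged fields, and any further claim of preferential localisation would require comparison with the fraction of each field that the wound covers.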